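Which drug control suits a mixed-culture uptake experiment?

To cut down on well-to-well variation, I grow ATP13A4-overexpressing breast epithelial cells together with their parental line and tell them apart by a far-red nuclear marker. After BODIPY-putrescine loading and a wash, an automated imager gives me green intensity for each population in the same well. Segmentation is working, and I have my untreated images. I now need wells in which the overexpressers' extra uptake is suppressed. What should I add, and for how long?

Best answer: Preincubate those wells for half an hour with 10 µM MGBG, methylglyoxal bis(guanylhydrazone), before loading. It resembles spermidine and competes with labeled polyamines, so the overexpressers should dim toward their parental neighbors, which should hardly shift. Compare that intensity gap with the gap in vehicle wells.

The familiar option, benzyl viologen, may leave the gap intact. Although it inhibits endogenous uptake in certain cells, that effect need not extend to ATP13A4 overexpressed elsewhere. This is known from just one host line, so give each compound a trial row.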